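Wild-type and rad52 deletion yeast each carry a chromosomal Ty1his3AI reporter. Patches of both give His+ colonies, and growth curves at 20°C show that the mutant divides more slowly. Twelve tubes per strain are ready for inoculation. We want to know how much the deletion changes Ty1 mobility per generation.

Suppose each doubling adds a His+ fraction m and retains a proportion w of the existing fraction f. Then f(next) ≈ wf + m. Frequency records cumulative events only if w = 1, but His+ cells lose ground during regrowth. Nor is saturation a neutral endpoint, since early stationary cultures can give roughly sixfold lower apparent rates.

We must therefore match both phase and doublings, g = log2(final/initial viable density). Grow each strain from 5,000 cells/mL to a mid-exponential 10⁷, allowing the mutant longer, and plate without outgrowth. Backgrounds may differ, so check a second harvest density.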